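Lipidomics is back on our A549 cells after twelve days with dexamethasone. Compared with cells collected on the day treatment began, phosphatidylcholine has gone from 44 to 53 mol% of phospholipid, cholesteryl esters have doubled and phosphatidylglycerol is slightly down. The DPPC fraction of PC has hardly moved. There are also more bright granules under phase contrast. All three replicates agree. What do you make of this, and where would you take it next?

You can't yet attribute this to dexamethasone, because the treated cells are also twelve days older, and prolonged confluence alone changes A549 lipids. Left unsplit, they make less PG and store sterol esters, and PC's share can rise even as synthesis falls. Flat DPPC, lower PG and doubled cholesteryl esters suggest lipid storage more than surfactant production, so the granules may be lipid droplets.

1. Repeat with vehicle and dexamethasone side by side, identically fed, collecting and checking viability at days 0, 6 and 12.
2. Express lipids per cell or DNA, since mol% can rise when other classes fall, and check triglycerides.
3. Stain with BODIPY 493/503 for droplets and LysoTracker Red for acidic organelles, confirming any candidate lamellar bodies by EM.

If dexamethasone raises DPPC and ABCA3 over matched vehicle, test stimulated secretion next, including cultures about a week from seeding, when basal output tends to peak. Otherwise, use primary or iPSC-derived type II cells for surfactant work.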